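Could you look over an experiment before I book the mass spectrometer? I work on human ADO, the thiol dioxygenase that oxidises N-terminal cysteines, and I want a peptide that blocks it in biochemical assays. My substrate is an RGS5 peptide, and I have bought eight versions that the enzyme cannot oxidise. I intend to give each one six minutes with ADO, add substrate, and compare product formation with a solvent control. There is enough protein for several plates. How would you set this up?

The main change I would make is to deliver each candidate together with the RGS5 substrate, and treat your six-minute exposure as a separate condition.

The reason comes from a related enzyme, plant PCO4. Prior contact with unreactive substrate mimics can raise its rate several-fold, even when the same peptide inhibits on simultaneous addition. A lingering active conformation is the likely, though unproven, cause. A solvent control has no such contact and cannot correct for it. I do not know whether ADO behaves this way, so begin with a few candidates in both orders.

1. Make twofold concentrates of ADO with Fe(II) and ascorbate, and of substrate with TCEP. Unless you have established ADO conditions, start from final concentrations of 0.1 µM enzyme, 20 µM substrate, 200 µM candidate, 20 µM Fe(II), 1 mM ascorbate and 5 mM TCEP, at pH 8.
2. Add candidate to the substrate concentrate for your main measurement, and to the ADO concentrate for the comparison. Run solvent and an unrelated peptide both ways.
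3. Leave the concentrates for six minutes at 25 °C, then mix them one to one.
4. Stop aliquots with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit only the straight part of each curve, which will be shorter in accelerated reactions.
5. Divide each candidate's slope by the solvent slope from the same order to get R.

Take forward peptides whose simultaneous R lies below one beyond the scatter of the controls, and titrate them the same way. A value around one does not rule out binding, as some enhancement can remain.

A drop in R with preincubation points to slow inhibition, while a rise points to priming. Check any rise against the unrelated peptide, and compare absolute rates with freshly diluted ADO in case the candidate simply preserves activity. If both orders give the same answer, your original plan is reasonable.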